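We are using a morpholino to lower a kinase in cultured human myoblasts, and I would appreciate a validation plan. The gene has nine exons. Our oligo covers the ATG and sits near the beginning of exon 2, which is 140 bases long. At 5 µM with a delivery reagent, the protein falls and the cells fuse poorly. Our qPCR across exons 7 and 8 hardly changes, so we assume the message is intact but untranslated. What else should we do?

Your message may be missing exon 2. A morpholino inside an internal exon can make the cell skip it even when it covers the ATG, and your downstream qPCR would count that RNA as normal. Some oligos have no such effect, so test yours.

1. Verify the target's genomic position, then collect RNA from cells given 5 µM of your oligo or a control.

2. Most importantly, run RT-PCR from exon 1 to exon 3. Skipping gives a band 140 bases shorter, probably alongside the normal one. Sequence it.

3. Look for intron retention too, using intronic primers for long introns. A larger band counts only if it withstands DNase, needs reverse transcriptase and exceeds the control level. Sequence that as well.

4. Quantify correctly spliced RNA against a reference, since abnormal transcripts may be unstable.

5. Check splicing of closely related kinases, and repeat the fusion assay with a non-overlapping morpholino.

Don't assume that moving the second oligo onto an exon junction avoids the issue. Limited evidence indicates that roughly 12 paired bases there can cause retention, so give it the same RT-PCR.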